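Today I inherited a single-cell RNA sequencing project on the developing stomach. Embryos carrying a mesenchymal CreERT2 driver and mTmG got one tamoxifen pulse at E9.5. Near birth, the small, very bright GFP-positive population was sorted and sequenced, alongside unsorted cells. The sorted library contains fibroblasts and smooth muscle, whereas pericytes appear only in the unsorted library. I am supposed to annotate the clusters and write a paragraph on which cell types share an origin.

A quick write-up would assign pericytes a separate origin without justification. I only sequenced cells whose reporter recombined, and Rosa26 reporters can differ over tenfold after one pulse, regardless of brightness. Deeper sequencing cannot recover unmarked descendants.

I will cross driver heterozygotes to R26R-EYFP/mTmG mice and compare labeled fractions of live cells within several litters, since I cannot predict this driver's better reporter. Then I will sort with the more efficient one and look for pericytes again. Meanwhile, my paragraph will say that their contribution from this lineage remains unresolved.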